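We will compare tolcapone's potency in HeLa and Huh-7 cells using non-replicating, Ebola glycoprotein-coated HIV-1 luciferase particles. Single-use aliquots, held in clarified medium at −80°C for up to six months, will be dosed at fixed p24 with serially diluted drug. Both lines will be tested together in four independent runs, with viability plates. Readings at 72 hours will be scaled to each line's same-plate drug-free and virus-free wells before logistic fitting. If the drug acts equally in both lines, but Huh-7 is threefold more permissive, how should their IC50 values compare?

Luciferase reports a single round of infection, so within the linear range, permissiveness multiplies drug-treated and drug-free signals by the same factor. Scaling to each line's own controls removes that factor. Particles could lose some activity in storage while p24 stays constant, but loss in single-use aliquots at −80°C should be modest, and it cancels in the same way because each plate's controls share it.

The IC50 values should therefore be the same within experimental error. Huh-7 will give roughly threefold more background-subtracted light, but the normalised curves should overlap. We will report the Huh-7 to HeLa IC50 ratio across the four runs, expecting about one, alongside the viability results.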